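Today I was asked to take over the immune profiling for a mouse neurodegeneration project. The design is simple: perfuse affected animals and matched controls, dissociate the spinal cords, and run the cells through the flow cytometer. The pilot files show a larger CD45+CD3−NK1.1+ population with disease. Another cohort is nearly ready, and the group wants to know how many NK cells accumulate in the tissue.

Before counting, I need to know whose NK1.1 this is. In symptomatic SOD1-G93A cord, it can appear on microglia and on CD45-high F4/80+ myeloid cells. Microglial Klrb1c, which encodes it, rises too. That points to real expression, which Fc block and isotype controls cannot sort out. Because the extra signal comes with disease, subtracting controls won't remove it. Our pilot therefore establishes no rise in NK cells, or in any innate lymphoid cell.

I'll stain the next cohort for viability, CD45, CD3, NK1.1, CX3CR1, F4/80, CD11b, NKp46 and CD49b. Lineage comes first: microglia are CD45-intermediate CX3CR1+, macrophages are CD45-high CX3CR1+, and candidate lymphocytes are CD45-high CX3CR1−. From those candidates I'll remove F4/80+ events and count CD3−NK1.1+NKp46+CD49b+ cells. CD11b alone is no reason for exclusion, since mature NK cells have it.

For each compartment, I'll multiply its total count by its NK1.1+ fraction, judged against its own background. Comparing groups will then locate the increase.

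The evidence comes from one model, and findings differ between labs. I'll test it here by measuring Klrb1c in sorted myeloid cells.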